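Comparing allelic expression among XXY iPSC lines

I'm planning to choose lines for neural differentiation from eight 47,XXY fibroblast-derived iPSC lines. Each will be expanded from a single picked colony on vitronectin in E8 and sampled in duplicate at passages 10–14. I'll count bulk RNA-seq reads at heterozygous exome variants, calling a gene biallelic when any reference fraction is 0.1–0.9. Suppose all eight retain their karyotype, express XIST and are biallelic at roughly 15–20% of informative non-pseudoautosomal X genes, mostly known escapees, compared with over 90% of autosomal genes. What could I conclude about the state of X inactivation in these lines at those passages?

A fibroblast ordinarily keeps its inactive X through conventional reprogramming and passes that choice to its daughters. A picked colony could, however, contain two founders that silenced opposite X chromosomes, making pooled RNA look biallelic. The minority would need to contribute roughly a tenth of the RNA, and it would then make genes biallelic across the chromosome. Your 15–20%, concentrated in known escapees, argues against appreciable mixing.

As those cells keep dividing in E8, some may lose XIST and begin reactivating genes. Widespread erosion would bring normally silent genes into your biallelic list, though, and you would be seeing few of those, at early passage and with XIST still expressed. A small eroded minority could be hidden in bulk RNA without changing the overall reading. The autosomal result also shows that you can detect both alleles when they are expressed.

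You could conclude that all eight lines retain largely intact X inactivation at passages 10–14, with the same X silent in most cells of each line and an ordinary level of escape. All are reasonable candidates on this criterion. Bank them and differentiate near those passages, rechecking if you expand them much further.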